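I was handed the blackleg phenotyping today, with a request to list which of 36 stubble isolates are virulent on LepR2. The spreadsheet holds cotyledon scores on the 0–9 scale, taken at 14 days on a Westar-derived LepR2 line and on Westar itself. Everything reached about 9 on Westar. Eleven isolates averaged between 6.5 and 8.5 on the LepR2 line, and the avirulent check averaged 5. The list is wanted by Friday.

Before I list those eleven, I need to know whether their scores come from the fungus or the plant. A Westar-derived background can weaken LepR2 enough to push an avirulent isolate into the susceptible range. My check doesn't settle this, because some isolates shift much further than others. That also rules out subtracting a fixed amount, and reading earlier wouldn't be dependable either.

So I need verified, homozygous Topas-LepR2 seed and plain Topas. I'll run the eleven on both, with several known avirulent isolates and one virulent isolate to set my cutoff. Those should land around 2–5 and above 8, respectively, on the LepR2 line. I'll score about 32 lesions across eight seedlings per combination at days 10 and 14, repeating any isolate that fails to exceed about 8 on plain Topas by the end.

If Topas-LepR2 clearly holds an isolate back, I'll call it avirulent. If disease approaches that on Topas, I'll call it virulent. Friday's list will show eleven undetermined isolates, since I can't yet assume either answer.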